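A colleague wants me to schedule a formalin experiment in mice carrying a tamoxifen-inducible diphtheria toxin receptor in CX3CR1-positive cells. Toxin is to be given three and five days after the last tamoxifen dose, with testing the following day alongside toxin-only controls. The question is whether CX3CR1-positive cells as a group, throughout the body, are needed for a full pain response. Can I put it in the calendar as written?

Testing so soon after toxin makes me check what we intend to claim. It causes trouble when a behavioural change is to be assigned to microglia, because toxin can also remove dorsal root ganglion macrophages, even three weeks after tamoxifen. For that claim I'd start from day 3 and confirm that peripheral counts had recovered.

Here the question covers CX3CR1-positive cells collectively. Ganglion macrophages that express the receptor are among the intended targets, so losing them confounds nothing. Giving toxin soon after tamoxifen fits that aim, as it leaves little time for recombined cells to be replaced. Delaying the test could let some of the targeted cells return and weaken the manipulation.

I'll collect spinal cord, lumbar ganglia and paw skin afterwards to document the depletion, and describe any change in licking as an effect of removing CX3CR1-positive cells, whichever phase it falls in. Peak depletion is the right time for this question, so the experiment goes in the calendar as written.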